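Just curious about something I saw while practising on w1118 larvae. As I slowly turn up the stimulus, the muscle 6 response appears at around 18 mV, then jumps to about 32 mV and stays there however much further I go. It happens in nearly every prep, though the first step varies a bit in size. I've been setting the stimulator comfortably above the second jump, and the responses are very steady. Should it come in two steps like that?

Yes, that's exactly what a healthy prep should do. Muscle 6 is innervated by two excitatory motor neurons, one making the big type Ib boutons and the other the smaller type Is boutons. Each axon fires all or nothing at its own threshold, so you get one input at the first step and both together at the second. After that there are no more fast excitatory axons to recruit, hence the plateau.

The first step varies partly because either axon can have the lower threshold, depending on how the nerve sits in the suction electrode, and the two give different responses. Is often gives the larger one, but size alone won't reliably identify it. Nor is the extra 14 mV the true size of the second input, because the potentials sum less than linearly as the muscle approaches the reversal potential.

Setting the stimulus comfortably above the second jump is standard practice, and about 1.5 times that threshold is plenty. A few things are useful to know when you move on to experiments:

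- Find both steps in each new prep, since the thresholds depend on the fit of the electrode.
- If the response suddenly alternates between two sizes, one axon is probably dropping out. Reseat the nerve or raise the stimulus slightly before interpreting it as depression, especially during trains.
- Avoid very strong or long pulses, which can fire an axon twice. Around 0.1 to 0.5 ms usually works well.

For ordinary genotype comparisons, the combined response is what most people report, so carry on as you are.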